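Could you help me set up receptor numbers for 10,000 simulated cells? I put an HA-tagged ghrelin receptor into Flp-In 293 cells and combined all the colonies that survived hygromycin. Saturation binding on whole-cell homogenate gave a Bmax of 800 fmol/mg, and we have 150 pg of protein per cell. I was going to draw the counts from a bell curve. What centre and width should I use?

Your mean is M = 0.602 × 800 × 150, or about 72,000 receptors per cell, but binding supplies neither a width nor a shape. Hygromycin selects only for resistance. Despite the shared integration site, some receptors give pools ranging from undetectable to very bright. If half your cells were negative, the others would average 144,000.

Run anti-HA flow cytometry before choosing a curve, with parental cells setting the detection threshold. Permeabilise the cells, since binding in homogenate includes internal receptor. Subtract background, scale the intensities to average M, and resample 10,000 values, negatives included. Check that these reproduce the mean, negative fraction and bright tail.

Until then, give a fraction f of 0, 0.25 or 0.5 no receptors, and also try a small nonzero count. Draw the rest from a lognormal with coefficient of variation c between 0.35 and 1.5, using σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2. These are only stress tests. If your conclusions differ among them, you need the staining. One tight positive peak would justify a narrow curve.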